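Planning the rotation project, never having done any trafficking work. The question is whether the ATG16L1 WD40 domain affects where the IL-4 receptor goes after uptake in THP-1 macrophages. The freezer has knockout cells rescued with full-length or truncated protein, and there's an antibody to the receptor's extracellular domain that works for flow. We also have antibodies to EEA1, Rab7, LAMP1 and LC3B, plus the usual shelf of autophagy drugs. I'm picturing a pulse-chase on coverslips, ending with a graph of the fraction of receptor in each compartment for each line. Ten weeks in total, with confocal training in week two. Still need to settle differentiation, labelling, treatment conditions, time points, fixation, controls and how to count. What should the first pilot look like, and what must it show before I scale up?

My first pilot should just test whether I can see specific receptor uptake in the full-length rescue, since endogenous IL-4 receptor may be too sparse to image.

- I'll differentiate on coverslips with 50 ng/mL PMA for 48 hours, then rest for 24.
- After Fc blocking, I'll bind antibody at 5 to 10 µg/mL for 30 minutes on ice, wash, and chase at 37°C for 0, 15 and 60 minutes, with or without 20 ng/mL IL-4. Drugs can wait until I add LC3B.
- I'll fix in 4% formaldehyde for 15 minutes, stain surface antibody with one secondary, then permeabilise with 0.1% saponin and detect internalised antibody in another colour, alongside EEA1 or LAMP1 from a different host species.
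- Controls are isotype, secondary-only and single-colour coverslips.
- In CellProfiler, I'll measure the fraction of internal receptor intensity inside each marker mask.

To scale up, I need signal clearly above isotype, surface staining at zero, and internal puncta afterwards that overlap EEA1 early and ideally LAMP1 later. Phospho-STAT6 should confirm that the antibody doesn't block IL-4, and the rescues need comparable ATG16L1 and surface receptor levels.

If that holds by week four, I'll run all three lines with Rab7 and LC3B added, using 30 cells per condition, blinded, in three independent differentiations. Brief encounters with LC3 could leave every line near background, so I'll first test LC3B overlap in both rescues with and without 100 nM bafilomycin, from two hours before labelling onwards, including drug-only controls. Slowing turnover can reveal WD40-dependent overlap for IL-10RB, but IL-4 receptor may differ, and the drug blocks V-ATPase-driven LC3 lipidation, so I'll keep both conditions.

If the receptor is too dim, I'll measure uptake by flow while trying a tagged receptor for imaging.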